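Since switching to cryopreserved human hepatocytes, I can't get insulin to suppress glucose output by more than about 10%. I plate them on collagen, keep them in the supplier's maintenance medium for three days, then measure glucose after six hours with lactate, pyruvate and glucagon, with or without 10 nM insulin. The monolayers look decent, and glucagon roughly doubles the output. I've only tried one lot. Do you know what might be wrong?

My best bet is insulin in the maintenance medium. Many contain around 1 µM, enough to desensitize hepatocytes over three days. Wash thoroughly and switch to insulin-free, serum-free medium overnight, with dexamethasone at 10 to 100 nM.

Next, glucagon may be overpowering the insulin. Use about 0.3 to 1 nM, or whatever gives half-maximal output, and add insulin 30 to 60 minutes earlier. Hepatocytes also clear insulin quickly, so test 1, 10 and 100 nM. Stored glycogen can obscure effects on gluconeogenesis, which a two-hour glucose-free preincubation should reduce.

Compare your current medium with the washout on one plate, reserving wells for phospho-Akt after 15 minutes of insulin. Good signaling without suppression points to the glucose assay conditions. If signaling stays weak after washout, assay a day after plating or try another lot.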